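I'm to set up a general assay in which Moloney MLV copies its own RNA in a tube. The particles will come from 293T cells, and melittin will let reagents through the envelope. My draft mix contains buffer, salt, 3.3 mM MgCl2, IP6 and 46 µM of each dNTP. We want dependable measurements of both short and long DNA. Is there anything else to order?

If I think only about substrates, the draft looks complete. But this reaction also depends on millimolar ribonucleotides, and leaving them out would cost me yield and nearly all the products around 1.5 kb.

I could use the full mixture of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. I couldn't economize by diluting it fivefold or dropping its ATP, since either cuts yield sharply. The simpler option is ATP or CTP alone at 6.7 mM, which is fully active.

Why those two work is still unexplained. GTP and UTP stabilize cores yet can't take their place, so I suspect something beyond stability. I also shouldn't tune IP6 by core recovery, because above 160 µM I'd keep more cores while making much less DNA in the complete mix.

I can't assume all this carries over to other magnesium or dNTP levels, so I'll leave those fixed. I'll order ATP and use it pH-matched at 6.7 mM, with 40 µM IP6 and a no-dNTP background control.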